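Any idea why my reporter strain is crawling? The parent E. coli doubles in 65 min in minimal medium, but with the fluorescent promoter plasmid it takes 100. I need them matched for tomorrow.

Plasmid burden is the likeliest reason, since making reporter is costly when cells must synthesize all their own amino acids. You may not close that gap by tomorrow, so plan to match OD and growth phase by staggering the starts.

Grow both overnight in the same minimal medium. Going from OD 0.05 to 0.4 takes three doublings, or 195 minutes for the parent and 300 for the reporter, so start the reporter 105 minutes earlier. Set up twofold higher and lower inocula too, to cover differences in lag.

A few parallel cultures can identify the cause:

1. If an empty-vector strain grows normally, the insert is responsible, usually through excess expression. Reduce any inducer now, and move to a low-copy pSC101 backbone or a chromosomal copy later.
2. If the reporter speeds up without antibiotic, selection is contributing. Keep it in the overnight but omit it from the short experiment, plating with and without it to check retention.
3. If other transformants grow faster, you have a bad clone and should switch.

If your experiment allows it, adding 0.2% casamino acids to both strains tonight and tomorrow often narrows the gap, though it can change promoter activity. If the growth rates themselves must match, a strain carrying a comparably expressed control plasmid is a fairer comparison than the bare parent.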